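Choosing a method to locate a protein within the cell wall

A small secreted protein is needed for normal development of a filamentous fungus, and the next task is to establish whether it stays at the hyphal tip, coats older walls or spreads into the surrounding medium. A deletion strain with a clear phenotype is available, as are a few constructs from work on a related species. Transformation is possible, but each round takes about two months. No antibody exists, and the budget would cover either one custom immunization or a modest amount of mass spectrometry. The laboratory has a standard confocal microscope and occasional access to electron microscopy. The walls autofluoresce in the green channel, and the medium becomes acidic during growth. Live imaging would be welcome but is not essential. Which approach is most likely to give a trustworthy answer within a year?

I would spend the money on an antibody and locate the native protein by immunofluorescence. Tags can inactivate or mislocalize a small secreted protein or be cleaved off, and your deletion strain is an ideal specificity control.

Immunize two rabbits with recombinant mature protein, screening their preimmune sera first because many already recognize fungal walls. Make the antigen in E. coli to avoid antibodies against yeast glycans. Allow four to six months, including affinity purification.

Stain fixed wild-type and deletion hyphae together, starting at 1 to 10 µg/mL antibody, with a far-red secondary to avoid autofluorescence. Compare intact and lightly digested walls, since masking in older walls can mimic tip localization. Staining misses released protein, so also blot concentrated medium, hot SDS extracts of washed walls and cell lysate, with a cytosolic marker to check for lysis.

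As insurance, transform the deletion strain now with HA-tagged versions under the native promoter, trying two positions in the mature protein alongside an untagged control. A tag that works in the related species may still inactivate your protein, since terminal packing and processing can differ, so include the tagged ortholog itself if you have a functional one. If antibody staining fails, use those that rescue the phenotype, reporting the ortholog as a surrogate and checking against native protein blots if possible. For live imaging, include an mCherry fusion, which tolerates acid better than EGFP, but trust it only if it rescues and remains intact on blots.

Save electron microscopy for immunogold if the wall layer matters. Mass spectrometry is the better purchase only if you cannot make antigen, as it would hardly distinguish tips from older walls.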